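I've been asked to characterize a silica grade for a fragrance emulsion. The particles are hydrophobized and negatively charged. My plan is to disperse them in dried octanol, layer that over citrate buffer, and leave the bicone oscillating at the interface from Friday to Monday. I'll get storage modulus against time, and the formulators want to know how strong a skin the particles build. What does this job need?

It needs a cutoff, because this silica settles even from oil that starts dry. I should expect a modulus still climbing on Sunday, and I could be calling sediment a skin.

First I'll stand the dispersion for three days in dry oil, saturated oil and dry oil over buffer, copying the cell's material and oil depth. The first haze, deposit or drop in supernatant concentration marks each condition's deadline. I'll use the most stable oil and finish my sweeps before then. I'll write "film" only if pendant drop tension, against particle-free oil, also shows adsorption. Otherwise I'll report an apparent modulus.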